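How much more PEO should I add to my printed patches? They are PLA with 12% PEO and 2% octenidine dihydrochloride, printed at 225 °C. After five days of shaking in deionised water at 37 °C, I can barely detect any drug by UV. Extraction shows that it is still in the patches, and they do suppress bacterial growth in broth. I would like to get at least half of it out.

Keep your blend for now and retest it in 2 wt% Tween 20. Temperatures around 220 °C can turn octenidine into a form that hardly dissolves in water but remains active, which would fit both your observations. Changing the medium can take a blend from negligible to nearly complete release.

First put a little powder through your extrusion and printing temperatures for comparable times. Find how much of that material dissolves per millilitre of Tween solution at 37 °C. Divide a patch's drug content by this value and triple the answer to get your minimum volume.

Shake fresh patches in Tween, water and broth side by side. Measure at 280 nm, calibrating in each liquid and subtracting drug-free patch blanks, and extract the patches afterwards. If Tween brings out far more, water was your bottleneck. If the drug stays inside even then, revisit the PEO content.

Do keep those controls, because the evidence is slim. Loss of HCl is only a proposed explanation, and improved wetting may contribute. A wound will probably receive less than your Tween figure.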